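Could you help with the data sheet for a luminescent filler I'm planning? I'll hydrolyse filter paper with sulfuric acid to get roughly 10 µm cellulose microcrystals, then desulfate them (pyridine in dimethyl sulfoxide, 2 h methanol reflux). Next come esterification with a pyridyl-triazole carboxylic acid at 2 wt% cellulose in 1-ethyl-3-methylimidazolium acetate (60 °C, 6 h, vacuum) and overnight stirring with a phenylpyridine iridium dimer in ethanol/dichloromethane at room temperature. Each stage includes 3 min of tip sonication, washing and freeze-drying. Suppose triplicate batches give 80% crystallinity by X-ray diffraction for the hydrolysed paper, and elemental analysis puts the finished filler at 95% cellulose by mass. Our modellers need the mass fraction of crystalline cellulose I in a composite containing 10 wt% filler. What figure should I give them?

The tempting calculation is 10% × 0.95 × 0.80, or 7.6 wt%, but that uses crystallinity measured before most of the processing. I need to follow a crystal through to see whether it survives.

During desulfation it meets pyridine, dimethyl sulfoxide and hot methanol, which alter its surface but leave its core packed. Brief sonication and freeze-drying may fragment or aggregate the particles, with little effect on the lattice.

Then it enters 1-ethyl-3-methylimidazolium acetate, one of the best cellulose solvents. Acetate breaks the hydrogen bonds between chains and peels them away. At only 2 wt% and 60 °C, a 10 µm particle should dissolve in roughly minutes to an hour, and it stays for six. Could the carboxylic acid or residual water protect it? Either would have to tie up a substantial share of the acetate, which outnumbers glucose units by roughly 45 to one. A few equivalents of acid won't do that, and the vacuum removes water.

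On washing, the freed chains precipitate as amorphous cellulose and cellulose II. They don't recover the native parallel packing, and the iridium step cannot restore it. Elemental analysis can still give 95% cellulose because it is blind to packing, and the product can still luminesce.

I would therefore give the modellers approximately 0 wt% crystalline cellulose I, marked as a prediction, with about 9.5 wt% regenerated, modified cellulose in the composite. Run diffraction on the finished filler to confirm this and measure any cellulose II. With copper radiation, I expect the cellulose I peaks near 15°, 16.5° and 22.7° to give way to a broad halo or peaks near 12°, 20° and 22°. If you need native crystals, esterify in a medium that doesn't dissolve cellulose and measure that product's crystallinity.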